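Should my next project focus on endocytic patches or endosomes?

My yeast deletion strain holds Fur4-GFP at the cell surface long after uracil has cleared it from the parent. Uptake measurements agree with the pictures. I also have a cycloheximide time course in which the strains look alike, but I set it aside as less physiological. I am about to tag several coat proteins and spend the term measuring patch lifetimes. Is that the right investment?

Analyze the time course you set aside before building any strains. Fur4 can linger because it enters slowly or because it keeps coming back. Uracil allows both, whereas cycloheximide triggers entry and can shut down the return route.

That block is established only in narrow conditions, so verify it with your construct in vps37Δ. Induce with galactose, repress with glucose for 20 minutes, and starve of carbon for an hour. Glucose should restore surface signal and uptake within another hour, unless 0.1 mg/ml cycloheximide is present.

Then graph your cycloheximide data as log percent initial uptake versus time, covering up to two hours. If the deletion declines more slowly, patch imaging is justified. If the slopes match while clearance in 40 µg/ml uracil lags, increased recycling is likelier, and I would spend the term on multivesicular body sorting.

The two stimuli differ, and similar slopes can conceal a small entry defect. Before committing, check that surface Fur4 is ubiquitinated normally and that your deletion does not increase an ESCRT mutant's sensitivity to 5-fluorouracil.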